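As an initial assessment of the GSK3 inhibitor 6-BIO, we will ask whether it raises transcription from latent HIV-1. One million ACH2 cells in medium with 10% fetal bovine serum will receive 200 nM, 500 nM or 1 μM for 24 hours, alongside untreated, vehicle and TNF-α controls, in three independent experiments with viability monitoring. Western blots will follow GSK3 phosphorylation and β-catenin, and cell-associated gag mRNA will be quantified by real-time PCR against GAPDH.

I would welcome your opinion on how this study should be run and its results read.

Let's start with what the gag assay assumes. Relative RT-qPCR works best for a spliced transcript, where primers can exclude DNA, measured against a stable reference. Here gag is unspliced and every cell carries provirus, so DNA could raise the baseline and compress induction. DNase treatment and a no-RT control settle that: a gap of five cycles means only about 3% contamination. We should also check that GAPDH stays steady per unit of RNA.

Next, does ACH2 have the properties we expect of a latent cell? It is a dividing line with a TAR mutation that impairs Tat responsiveness, unlike a typical resting CD4+ T cell. A response could therefore be peculiar to it, and a Tat-dependent effect could be missed. However, its provirus is strongly inducible, as TNF-α should confirm. This would matter greatly for a claim about patient reservoirs, but it doesn't undermine an initial test.

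For the blots, 6-BIO competes with ATP, so inhibitory Ser9/21 phosphorylation needn't rise. We should look for β-catenin accumulation and reduced Tyr216/279 phosphorylation.

So we can run this as planned, with matched DMSO. A dose-related rise in gag over vehicle, with preserved viability, means 6-BIO increases HIV-1 RNA in ACH2, most plausibly through transcription. Flat gag with β-catenin stabilised and TNF-α working is a credible negative for these conditions. We would follow a positive with an unrelated inhibitor such as CHIR99021 to test GSK3 dependence, then another latency model and primary cells.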